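Dear colleague,

When we let the quickest cases decide when to stop watching, we record the stragglers as failures.

People screening phages, the viruses of bacteria, often stop comparing cultures once the uninfected one finishes growing. Certain phages destroy their hosts only afterwards, and so get credited with killing fewer strains than they can.

Plant engineers risk something similar by harvesting leaves when a fluorescent reporter is brightest, within five days of introducing genes. A cytosolic pathway for the plastic PHB may show nothing by then, probably because its product gathers slowly, and sound constructs get rejected. Now to your proposal.

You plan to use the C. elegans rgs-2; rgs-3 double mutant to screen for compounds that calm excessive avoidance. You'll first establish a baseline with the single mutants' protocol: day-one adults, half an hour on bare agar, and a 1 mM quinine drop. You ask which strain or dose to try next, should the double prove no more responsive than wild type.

That half hour comes from your quick cases, and the double is your late-killing phage or slowly filling leaf. You could abandon a perfectly useful strain.

These mutants look defective before they look hypersensitive, and the turn comes at 45–60 minutes off food in the double, against 30 in the singles. Treating everyone identically can thus give you the wrong direction.

Before changing strains, test both singles, the double and wild type at 10, 30, 45 and 60 minutes, with new animals each time. Include buffer, 1 mM to reveal hypersensitivity, and 10 mM to reveal failure. Always compare with equally hungry wild type, whose avoidance drops as well. Then pick your screening time from the double's own curve and confirm it on a fresh batch.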